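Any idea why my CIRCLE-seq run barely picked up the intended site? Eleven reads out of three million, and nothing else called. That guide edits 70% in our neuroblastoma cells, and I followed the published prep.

My best bet is that the library is mostly background from linear DNA that survived the exonuclease step, or circles that broke afterward. Any free end takes an adapter, so these can swamp the Cas9 cuts, especially if circularization was poor. A guide that edits 70% should usually give hundreds to thousands of on-target reads at this depth, so this run can't tell you about specificity.

Look at the alignments first. Reads scattered across the genome, much like the no-Cas9 control, mean high background or failed cleavage. Mostly adapter dimer or duplicates means too few circles went in. If there are far more than eleven reads at the target in IGV, the problem is the analysis, so check the genome build, target and PAM entry, and that sample and control weren't swapped.

Failed cleavage is my second suspect and the quickest to test, since editing in cells doesn't validate the Cas9 and RNA used in the tube. Digest a target amplicon with those same stocks and buffer for an hour at 37°C, with about tenfold excess Cas9 and guide. Unless it cuts nearly completely, replace the guide, then the enzyme. If your DNA came from the edited cells, switch to parental cells, because indels destroy the target, although that alone wouldn't explain so few reads.

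If cleavage is fine, treat some leftover circles again with Plasmid-Safe and fresh ATP, clean up, and measure by Qubit. Run an intact plasmid and a linear fragment alongside as controls. Losing much more sample than plasmid points to linear carryover, so extend the digestion. If the circle yield was low to begin with, use fresh USER, kinase and ligase buffer, and pool preparations to reach about 125 ng per 50 µL cleavage. If it stays low, test enzymatic fragmentation to 300 bp alongside sonication. It can give many more circles from the same input, possibly because the ends ligate better.

On the repeat, include a well-characterized guide such as EMX1 and sequence shallowly first. If circles remain the obstacle, CHANGE-seq needs less DNA and handling than the standard prep, while GUIDE-seq is a good choice if your cells tolerate the oligo tag.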